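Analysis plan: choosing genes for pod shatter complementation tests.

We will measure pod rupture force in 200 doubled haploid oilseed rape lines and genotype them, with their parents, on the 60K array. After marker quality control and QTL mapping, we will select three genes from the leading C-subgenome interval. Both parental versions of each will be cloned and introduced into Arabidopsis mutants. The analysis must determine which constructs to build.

Cloning both versions requires that both exist. As one C05 locus shows, a SNP can segregate cleanly although duplicated A sequence has replaced one parent's C segment. Before filtering, we will therefore seek adjacent markers failing jointly in one parent and about half the lines, score any block as present or absent, and compare rupture force between classes. Confirmation will require relative read depth near zero on C and two on A, plus both junction sequences. If replacement is confirmed, we will choose constructs from the lost and duplicated genes. With normal calls and depths, we will clone parental alleles.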